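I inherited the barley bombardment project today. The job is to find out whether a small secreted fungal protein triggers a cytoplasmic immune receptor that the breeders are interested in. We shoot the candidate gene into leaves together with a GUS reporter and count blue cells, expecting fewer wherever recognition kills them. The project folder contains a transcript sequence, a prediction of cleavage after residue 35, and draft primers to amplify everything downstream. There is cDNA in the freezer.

What would I conclude if that construct left the counts unchanged? Very little. I distrust predicted signal peptides much beyond 30 residues, and if this one overshoots, my primers could discard something the protein needs to stay stable or be recognised. Keeping even four more residues might restore a strong response. Delivering the DNA on gold particles does nothing to remove that risk.

Could I simply leave the protein whole? That may work, but some effectors are recognised only without their signal peptide, and I cannot tell which kind I have.

So I will clone the cDNA from start to stop and keep that as one construct. From it I will delete 20, 25, 30 and 35 residues, placing a start codon before nucleotides 61, 76, 91 and 106. If another predictor offers a different site, I will include it.

Everything goes into one backbone, shot with and without the receptor beside a known recognised pair. A repeatable, receptor-dependent drop from any construct counts as evidence, although it will not tell me where the fungus really cuts.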